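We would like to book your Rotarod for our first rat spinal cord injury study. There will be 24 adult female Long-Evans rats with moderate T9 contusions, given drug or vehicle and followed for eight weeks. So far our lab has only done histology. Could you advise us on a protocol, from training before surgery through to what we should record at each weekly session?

I would use Rotarod as a secondary outcome and the BBB open field scale as your primary one, because rats need weight-supported stepping to perform meaningfully on the rod.

1. Handle the rats daily for a week, introducing the open field, while two people learn BBB scoring.
2. Train on the rod for three to five days, starting at a constant 4 to 5 rpm and progressing to 4 to 40 rpm over five minutes. Give three trials daily, 15 minutes apart.
3. Record baselines on two days shortly before surgery. Randomise to 12 per group, balanced for baseline, and blind the testers.
4. Score BBB for four minutes on days 1, 3 and 7, then weekly.
5. Start weekly Rotarod around week 2 or 3, once wounds have healed, with padding below. Score rats that try but cannot support their weight as 0 s, since omitting them biases the comparison.
6. Even trained rats may refuse after injury, and scoring that as zero blurs group differences. Define an attempt beforehand as gripping with the forepaws and trying to stay on (unvalidated, so have a second rater check videos). If a rat won't try, check for pain, rest it and retry twice, then leave latency blank. Report refusals by group and reanalyse with them as zeros, since they may reflect impairment.
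7. Test at the same time of day, after bladder expression, with BBB first. Run three trials, ending each at a fall or two passive rotations, and average those attempted.
8. Record attempt or refusal, latency, final speed, lane, reason for stopping, weight, dosing time and any skin or urinary problems.

Arrange twice-daily bladder care, including weekends, before booking surgery. If the rats recover consistent stepping, a horizontal ladder will reveal finer deficits.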